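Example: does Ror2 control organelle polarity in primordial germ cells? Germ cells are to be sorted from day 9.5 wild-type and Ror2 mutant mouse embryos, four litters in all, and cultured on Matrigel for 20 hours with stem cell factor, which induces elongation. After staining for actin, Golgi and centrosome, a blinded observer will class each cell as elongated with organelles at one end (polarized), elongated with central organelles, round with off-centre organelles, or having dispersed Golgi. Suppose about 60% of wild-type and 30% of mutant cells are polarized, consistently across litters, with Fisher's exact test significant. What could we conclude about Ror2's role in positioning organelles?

We could conclude that Ror2 helps germ cells become elongated and polarized, but not yet that it positions organelles. A cell must elongate to count as polarized, so a shape defect alone could give this result. If 80% of wild-type and 40% of mutant cells elongated, and three quarters of elongated cells in each genotype had organelles at one end, we would get exactly 60% and 30%. Blinding and consistency across litters cannot separate these explanations.

The other classes can help. Extra round cells with off-centre organelles would suggest failed elongation, whereas a higher share of elongated cells with central organelles would support a positioning defect. Compare organelle position among similarly elongated cells.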